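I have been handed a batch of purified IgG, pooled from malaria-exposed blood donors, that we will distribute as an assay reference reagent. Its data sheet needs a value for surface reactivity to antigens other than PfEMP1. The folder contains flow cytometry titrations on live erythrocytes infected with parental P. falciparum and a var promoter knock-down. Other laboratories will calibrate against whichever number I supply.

Copying the knock-down value could make my number twice too large, since those cells probably retain some PfEMP1. Lacking a matched SBP1 knockout, I will give them 10 µg/mL trypsin for 15 minutes at 37 °C, inhibit, wash and restain. Would that destroy the other targets too? It depends on dose: RIFINs reportedly tolerate this much, although 1 mg/mL cuts them. I will list the remaining background-corrected signal divided by mock parental binding. Validation is slight, so I must confirm that our PfEMP1 is trypsin-sensitive and that RIFINs survive on a blot.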